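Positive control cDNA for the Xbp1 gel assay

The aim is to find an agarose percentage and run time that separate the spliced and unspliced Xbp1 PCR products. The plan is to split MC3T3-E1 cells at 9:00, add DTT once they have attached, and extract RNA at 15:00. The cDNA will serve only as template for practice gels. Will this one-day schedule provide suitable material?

Go ahead and plate, treat and harvest on the same day. Passaging alone causes substantial Xbp1 splicing in MC3T3-E1 cells as they reattach and spread, with or without trypsin. It peaks around 6 hours after plating and returns to baseline by 24 hours, so these cells need a full day before you measure a treatment response or an unstressed baseline. Here you only need a spliced band, and its source makes no difference to how it runs.

1. Plate the cells and add DTT at the usual concentration after attachment. Any splicing from replating contributes the same product that you want from DTT.
2. Extract RNA at 15:00 and make cDNA. An extra day offers no advantage for testing gels.
3. Label the tube "gel control, treated on day of plating", so that nobody takes it for a measure of the DTT response.
4. Amplify across the splice site and run the product under each gel condition. Adopt the condition that separates the two bands most clearly.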